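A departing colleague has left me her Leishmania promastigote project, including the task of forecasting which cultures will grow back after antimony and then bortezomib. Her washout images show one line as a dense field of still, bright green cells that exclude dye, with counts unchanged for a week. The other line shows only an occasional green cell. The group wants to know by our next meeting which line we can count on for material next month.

Ordinarily I would pick the line with more live-looking cells, but arrested cells can keep GFP and exclude dye without ever dividing again, while a few competent ones can refill a flask. The sparse line might prove the dependable one. I will treat and wash independent cultures of both on her exact schedule, alongside antimony-only controls, and check weekly for motile, multiplying cells. My forecast will be each line's fraction regrown by day 21, with a binomial interval. At the meeting, I will explain that the images alone cannot decide it.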